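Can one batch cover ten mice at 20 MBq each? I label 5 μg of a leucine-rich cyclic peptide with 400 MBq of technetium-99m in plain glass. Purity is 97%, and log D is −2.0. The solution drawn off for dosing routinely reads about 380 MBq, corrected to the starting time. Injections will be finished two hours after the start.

Yes, it can. Microgram amounts of peptides with hydrophobic residues sometimes remain mostly on untreated glass, which a purity result would miss. However, you already withdraw 380 of 400 MBq, so recovery is 95% and your vial is keeping very little.

Do the normal calculation. Multiplying 380 MBq by 0.97 for purity and 0.79 for two hours of decay gives about 290 MBq. You need 200 MBq, leaving ample room for syringe residue. Keep the same vial and peptide amount, and assay the individual doses as usual.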